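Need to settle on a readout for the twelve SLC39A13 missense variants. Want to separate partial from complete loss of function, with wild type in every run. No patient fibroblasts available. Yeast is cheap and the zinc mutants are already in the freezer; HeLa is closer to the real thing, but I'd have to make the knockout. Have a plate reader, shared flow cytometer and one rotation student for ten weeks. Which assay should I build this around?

I'll build it around a zinc-responsive reporter in ordinary HeLa cells, read by flow. Overexpression avoids making a knockout, and measuring protein per cell helps resolve partial function. ZIP13 sits in the ER and Golgi, so rescue of yeast uptake mutants is a poor bet.

1. In weeks 1 to 3, I'll have the variants made while the student pilots an MRE-GFP reporter with tagged ZIP13 and coexpressed mCherry. Starting conditions are 0, 25, 50 and 100 µM zinc overnight, read 48 hours after transfection. I'll continue only if wild type reproducibly separates from vector, ideally threefold.
2. In weeks 4 to 8, we'll run three independent transfections, each including wild type, vector, G64D and a transport-site mutant. We'll compare median GFP at matched, modest mCherry levels, since heavy expression hides mild defects, and scale vector to 0% and wild type to 100%. Partial loss means reproducibly different from both.
3. Weeks 9 and 10 go to blots and localization, because some ZIP13 disease variants are rapidly degraded.

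If the window is narrow, I'll try MRE-luciferase in HEK293T on the plate reader. Yeast takes over only if a quick parallel pilot shows a strong, graded effect of wild type on zinc sensitivity. If wild type slows the uptake mutant, I'll check whether 20 µM TPEN, a cell-permeable chelator, restores growth, which would favor excess cytosolic zinc over expression burden. ZIP13 is also implicated in iron transport, so I won't call a variant benign from a zinc assay alone.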